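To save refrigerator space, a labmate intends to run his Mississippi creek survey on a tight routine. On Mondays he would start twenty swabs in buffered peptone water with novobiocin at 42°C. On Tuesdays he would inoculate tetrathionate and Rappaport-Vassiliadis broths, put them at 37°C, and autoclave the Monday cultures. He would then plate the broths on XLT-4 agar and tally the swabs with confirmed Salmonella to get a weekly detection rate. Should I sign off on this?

Ask him to change Tuesday first, because he would be destroying the cultures that can reveal his false negatives. When southeastern US creek swabs are enriched like this, some Salmonella grows from the peptone water culture yet is recovered from neither broth. His tally can end up short by about a fifth or more. Broth recovery also shifts through the year, so a run of poor weeks could look like the organism leaving the creeks.

Before autoclaving, he should streak each Monday culture directly onto XLT-4 at biosafety level 2. This takes no refrigerator space for the cultures. After 24–48 hours at 37°C, he should purify suspect colonies and confirm them by agglutination with Salmonella antiserum, sending uncertain ones for PCR or mass spectrometry. A swab confirmed this way is positive even when both broths are negative, and his sheet should show which route worked.

He should retain both broths, since the direct plate has not been established as a substitute for them. Sign off once all three plates are in every week's schedule.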